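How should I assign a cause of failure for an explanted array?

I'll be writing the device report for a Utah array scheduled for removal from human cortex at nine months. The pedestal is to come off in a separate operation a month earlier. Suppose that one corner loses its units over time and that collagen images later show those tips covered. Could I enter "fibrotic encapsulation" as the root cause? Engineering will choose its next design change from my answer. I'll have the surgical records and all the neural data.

Those findings wouldn't be enough. The collagen on tips taken from human cortex can include the original pia, and second-harmonic generation (SHG) picks up pia as well as scar. You could send engineering after fibrosis when the trouble was an array working its way out. Establish what the tissue is first.

1. Get the photograph of the cortical surface taken before insertion, and ask the surgical team to leave the explant uncleaned. A delay in fixation is no reason to give up, as vessels can still be traceable.

2. Acquire SHG views from the side and looking onto the tips. Excite at 920 nm, collect at roughly 460 nm and overlap tiles by 10%.

3. Trace the vessels in the covering, then put the traces and electrode grid over the photograph. This is the decisive step. Vessels running along the same courses show that at least part of the tissue is native pia. Scar can be present as well.

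4. Mark which electrodes fall in the matched area. Call everything else collagen-rich adherent tissue of undetermined origin. That also applies if the photograph is missing or you see no vessels, since neither rules out pia.

5. Graph spike amplitude for the matched electrodes from the first session to the last. Large early spikes are evidence against that corner having failed to penetrate.

6. Consider timing separately. Pia might be dragged over the tips at extraction, or the array might retreat into it while implanted. Large spikes right up to explantation would support the former. In your scenario the units fade, and pedestal surgery ends recording a month early. Either fact leaves the timing open, so don't write the tissue off as a removal artifact.

If you get a match and early spikes, enter: "Covering contains native pia, time of displacement unresolved. Recordings argue against failed penetration. Fibrosis not demonstrated." List the root cause as undetermined, and tell engineering to keep backing out among the candidates.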